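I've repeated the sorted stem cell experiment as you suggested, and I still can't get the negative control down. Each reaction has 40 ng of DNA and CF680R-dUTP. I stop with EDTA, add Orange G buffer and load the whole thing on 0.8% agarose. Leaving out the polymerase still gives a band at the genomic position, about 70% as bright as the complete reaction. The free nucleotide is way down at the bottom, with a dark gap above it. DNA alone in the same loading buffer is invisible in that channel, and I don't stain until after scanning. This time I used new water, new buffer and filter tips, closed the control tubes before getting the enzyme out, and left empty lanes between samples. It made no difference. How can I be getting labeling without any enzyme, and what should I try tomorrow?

Most likely it isn't labeling. CF680R-dUTP stocks can contain fluorescent impurities that comigrate with genomic DNA, far behind the free nucleotide. Tomorrow, compare three no-polymerase tubes with your usual control:

1. Leave out the DNA. A band at the genomic position confirms a comigrating impurity.
2. Incubate and stop normally, then pass through a P30 gel-filtration spin column, which retains small molecules. If the band disappears, do this for every sample and control, and repeat your earlier measurements.
3. Add EDTA before the nucleotide and load immediately. A band here, with tube 1 blank, indicates binding without synthesis.

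Clean up a complete reaction too, and stain afterwards so that DNA loss isn't mistaken for success. If background persists, use a second column or SPRI beads with two 80% ethanol washes. Failing that, pretreat the DNA with proteinase K and repurify to remove carried-over protein, or try fivefold less labeled dUTP or a different dye.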